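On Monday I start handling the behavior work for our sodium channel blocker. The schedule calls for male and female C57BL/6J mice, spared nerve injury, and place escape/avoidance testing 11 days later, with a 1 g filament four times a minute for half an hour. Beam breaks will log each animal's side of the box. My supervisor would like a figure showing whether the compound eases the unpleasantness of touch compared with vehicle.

My instinct is to draw two bars of total time in light, but that assumes every mouse has a response to suppress. In this exact preparation, vehicle males increasingly leave the dark and females can show no detectable trend. Two bars could bury that and understate the compound.

So my first figure will show vehicle mice alone, one panel per sex, with individual percentages across six five-minute windows. After looking at starting levels, I'll take last window minus first for each animal. I need the confidence interval around a sex's mean to clear zero on the positive side.

I expect only about 15 percentage points in males, so I'll use pilot variability to choose numbers that could detect half of that. I'll also ask for injured mice that receive no stimulation. Without them, I can't tell whether a climb is avoidance or habituation, or whether a flat line means no aversion.

For each sex that clears zero, my supervisor gets the compound-minus-vehicle difference in shift with an interval. For any other, I'll supply the traces and state that the drug effect is inconclusive.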